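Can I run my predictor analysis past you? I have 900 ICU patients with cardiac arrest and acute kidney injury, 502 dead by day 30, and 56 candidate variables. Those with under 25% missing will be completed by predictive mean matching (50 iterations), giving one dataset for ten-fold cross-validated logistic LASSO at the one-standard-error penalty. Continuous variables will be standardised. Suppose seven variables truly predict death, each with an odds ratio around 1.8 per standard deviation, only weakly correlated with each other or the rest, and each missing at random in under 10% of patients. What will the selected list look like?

The first thing I notice is that you are selecting from a single imputed dataset. The 50 iterations let the imputation settle, but you still end up with one random draw for each gap, and another seed would give slightly different data. Could it give a different list? That would need predictors close enough to the selection threshold for those draws to push them across.

So how close are your seven? An odds ratio of 1.8 is a coefficient of about 0.59 per standard deviation. With 502 deaths and 398 survivors, I would put its standard error at roughly 0.08, so each effect sits about seven standard errors from zero. The strongest of 49 noise variables will typically reach around two and a half, and the one-standard-error penalty should cut off somewhere in that region.

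Now, over 90% of each true predictor's values are observed and stay the same in every imputation. Redrawing the remainder might move a coefficient by roughly a third to a half of a standard error, against a margin of about four. Even if the imputed values carried no information about death, the effect would weaken by only about a tenth. The correlations are also weak, so there is no near-duplicate for LASSO to choose in place of a real predictor. The particular draw might decide whether a marginal noise variable slips in, just as the fold assignment might, but it will not realistically dislodge any of the seven.

I would expect your list to contain all seven true predictors, either alone or with a few extras whose coefficients are close to zero. The seven will stand out clearly, with the right signs and with odds ratios shrunk by the penalty to roughly 1.3 to 1.6. For finding these predictors, your plan will work as it stands.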